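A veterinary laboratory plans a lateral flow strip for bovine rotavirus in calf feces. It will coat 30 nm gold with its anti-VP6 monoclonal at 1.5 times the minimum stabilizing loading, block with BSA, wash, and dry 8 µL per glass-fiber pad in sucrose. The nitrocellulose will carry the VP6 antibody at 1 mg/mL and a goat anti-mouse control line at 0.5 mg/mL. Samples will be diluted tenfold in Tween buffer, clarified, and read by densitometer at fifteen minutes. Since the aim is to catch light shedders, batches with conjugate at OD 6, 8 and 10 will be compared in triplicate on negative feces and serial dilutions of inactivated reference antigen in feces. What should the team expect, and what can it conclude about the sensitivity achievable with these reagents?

Using one monoclonal on both sides is reasonable because VP6 is trimeric and repeated across the viral particle. The outer capsid hides it in intact virions, but feces usually also contain double-layered particles and free VP6. Dilution, Tween and clarification should control most flow problems, and the negative feces will reveal nonspecific lines.

The sandwich does, however, require antigen to reach the test line with some epitopes still accessible, after meeting the same antibody on gold. Eight microliters of 30 nm gold at OD 6 holds roughly ten billion particles, whereas a million virions carry only about 260 million VP6 trimers. Weak samples therefore face a large conjugate excess in all three batches. Gold could occupy or shield the sites needed for capture, especially on small VP6 fragments, while the control line remains strong. How far this happens during brief transit depends on binding kinetics and antigen size, so it is a plausible risk rather than a certainty. Results differ between laboratories, with some strips weakening as conjugate increases and others improving until background limits them.

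OD 6 to 10 also spans less than a twofold range. The likeliest outcome is similar detection limits, perhaps with more background or weaker test lines at the top. Such a plateau could be mistaken for the limit of the antibody when it actually reflects competition between conjugate and capture line. Triplicates would not distinguish those explanations.

The team should spread its three batches over OD 2, 5 and 10. Near the detection limit, it should also run a few strips without dried conjugate, applying sample first and an equal dose of gold afterward. A clear gain would suggest that masking costs sensitivity and that these reagents can do better. The lowest reliably detected dilution should be reported as the limit for that format and inactivated reference antigen, with detection of naturally light shedders still unestablished.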